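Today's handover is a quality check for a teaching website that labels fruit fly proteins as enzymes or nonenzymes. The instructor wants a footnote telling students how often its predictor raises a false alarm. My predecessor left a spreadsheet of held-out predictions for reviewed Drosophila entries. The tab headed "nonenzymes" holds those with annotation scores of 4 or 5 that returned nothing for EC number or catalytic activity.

The obvious move is to divide flagged rows by total rows. That would trust the tab's heading, though all anyone checked was two blank fields. A heavily annotated protein can still have its chemistry recorded somewhere else. If a twentieth of these rows were enzymes and half of them got flagged, a real 2% error would look like more than 4%. I don't know the share for flies.

I need an evidence column, filled for every row with predictions out of sight. Using fresh records, I'll check cautions and qualifiers and pick out inhibitors, noncatalytic subunits and dead enzymes, remembering that flies have many inactive protease homologs. Then I'll enter "enzyme" for explicit EC, reaction or catalytic Gene Ontology evidence, "likely" for name or family clues, "nonenzyme" for a documented noncatalytic role without such evidence, and "uncertain" otherwise.

After rereading a handful of each, I'll build a pivot table of counts, average probabilities and flagged shares. Alarms clustering under the first two labels would point toward the spreadsheet. The footnote gets three clearly labeled rates: all rows, supported nonenzymes, and those plus the uncertain rows.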